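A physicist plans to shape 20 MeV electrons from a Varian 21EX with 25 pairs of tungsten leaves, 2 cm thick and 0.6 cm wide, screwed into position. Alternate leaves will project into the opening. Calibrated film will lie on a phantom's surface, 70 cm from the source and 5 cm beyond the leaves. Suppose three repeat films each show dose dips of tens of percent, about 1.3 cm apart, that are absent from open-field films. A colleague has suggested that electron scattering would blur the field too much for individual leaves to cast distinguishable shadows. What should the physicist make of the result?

I'll start with whether the leaves stop the beam. Electrons at 20 MeV have a range of roughly 10 g/cm², or about 0.5 cm of tungsten, so 2 cm is ample, leaving mainly bremsstrahlung.

Could scattering refill the shadows? It would need to move electrons sideways by something approaching the 6 mm leaf width. Five centimetres of air adds well under a millimetre. The beam also arrives with an angular spread from the foils and upstream air, roughly two or three degrees, which gives about 2–3 mm across that gap. This softens the edges but leaves substantial modulation. Scatter from leaf edges adds some background, while the phantom has had almost no chance to blur anything at its surface.

Next I'll check the spacing. Alternate leaves repeat every 1.2 cm, and projecting from 65 to 70 cm gives 1.29 cm, matching the dips. A film or scanner artefact would hardly reproduce that pitch three times and vanish in open fields.

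I'd therefore read the dips as real shadows of individual leaves. The colleague's blurring is too small to erase them in this geometry. It should wash them out over the first few centimetres of phantom, or across a much larger air gap, so the measured modulation applies to the surface at this distance.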